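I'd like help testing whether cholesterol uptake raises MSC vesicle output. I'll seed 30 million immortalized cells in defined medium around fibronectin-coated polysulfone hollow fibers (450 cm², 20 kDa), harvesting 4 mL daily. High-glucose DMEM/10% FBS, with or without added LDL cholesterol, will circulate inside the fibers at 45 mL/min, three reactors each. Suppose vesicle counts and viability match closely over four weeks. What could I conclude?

You could conclude only that adding LDL to the circulating medium doesn't change output in this reactor. The uptake hypothesis would remain untested, because the LDL would not have reached your cells.

An LDL particle is about 22 nm across and roughly 3 MDa, over a hundred times your 20 kDa cutoff. It stays inside the fibers, as do the serum's own lipoproteins and albumin. Free cholesterol is too insoluble to cross in useful amounts without a carrier, so both groups of cells would see essentially the same medium.

The membrane is unlikely to be hiding an effect by starving the cells. Glucose, at 180 Da, and amino acids cross readily, and 45 mL/min keeps them supplied.

Put the LDL directly into the defined medium around the cells, where the membrane will retain it, and replace it after each harvest. Confirm uptake with labelled LDL or a cellular cholesterol assay. Because LDL will then be in your harvests and can register as particles, count CD63- or CD81-positive vesicles against a cell-free LDL blank.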